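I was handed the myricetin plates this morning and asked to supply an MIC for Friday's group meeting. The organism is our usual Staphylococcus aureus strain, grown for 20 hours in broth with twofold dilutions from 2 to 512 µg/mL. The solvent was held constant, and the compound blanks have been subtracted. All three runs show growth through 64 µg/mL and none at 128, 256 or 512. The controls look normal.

With flavonols, I remember that growth can sometimes return at two to four times the MIC, so a cloudy high-dose well can conceal activity below it. That varies between laboratories and needs checking for each strain. Here I have the whole series, and once growth stops, it stays absent all the way to the top in every run. Nothing reverses, so the ordinary reading holds. I'll take the lowest concentration that reproducibly prevented growth and report an MIC of 128 µg/mL at 20 hours.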